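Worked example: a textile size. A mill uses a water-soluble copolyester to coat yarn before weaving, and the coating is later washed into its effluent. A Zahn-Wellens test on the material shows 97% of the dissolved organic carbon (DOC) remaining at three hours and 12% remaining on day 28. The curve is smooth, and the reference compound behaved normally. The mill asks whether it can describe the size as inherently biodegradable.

It cannot yet. Polyester pieces formed during incubation can leave solution by sorbing, long after a clean three-hour check. Report 88% DOC removal, adding that biodegradation was not distinguished from sorption and may be substantially lower. Then repeat in sealed, CO₂-trapped respirometer bottles at inherent-test loading (100–500 mg/L solids, 2.5–4 mg per mg test carbon), following both oxygen and DOC in those bottles for 28 days. Divide blank-corrected oxygen uptake by the dose's theoretical oxygen demand. The claim requires at least 60% by this measure, however much DOC disappears.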